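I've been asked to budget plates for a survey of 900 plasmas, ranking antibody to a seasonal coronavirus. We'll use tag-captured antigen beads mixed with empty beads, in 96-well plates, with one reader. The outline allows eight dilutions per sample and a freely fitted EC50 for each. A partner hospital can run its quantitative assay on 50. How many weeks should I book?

That's 75 plates before controls, all spent locating the middle of each curve. But a middle is found by treating the curve's own top as 100%, and any measure scaled to itself forgets how large it was. If our tops vary, people with low plateaus will rank too high. I could spend weeks buying a worse ranking than one well each would give.

Plasmas in this format can flatten at heights orders of magnitude apart, so an apparently saturated signal can still distinguish antibody levels when EC50 barely does. The explanation isn't known, and support is limited to one platform.

I'll book only a pilot for now: 50 samples, weak to strong, in eight fourfold steps from 1/25. After viewing the raw curves together, I'll compare three readouts with the hospital's values by Spearman correlation: EC50, background-subtracted area over a fixed log-dilution range, and log(antigen/empty) at 1/100. If the single dilution does as well as the area and still separates strong samples, the survey needs about a dozen plates per replicate, including a titrated positive pool on each.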